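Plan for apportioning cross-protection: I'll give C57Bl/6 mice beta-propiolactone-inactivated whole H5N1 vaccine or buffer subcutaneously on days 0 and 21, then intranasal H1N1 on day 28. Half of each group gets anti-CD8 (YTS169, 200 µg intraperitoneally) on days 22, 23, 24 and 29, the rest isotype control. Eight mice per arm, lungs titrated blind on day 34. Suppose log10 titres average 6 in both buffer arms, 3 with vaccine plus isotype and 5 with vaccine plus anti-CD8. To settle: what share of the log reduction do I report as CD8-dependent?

The calculation compares vaccine effects within each antibody treatment. With isotype control, vaccination lowers the titre from 6 to 3, a reduction of three logs. With anti-CD8, it lowers the titre from 6 to 5, a reduction of one log. Depletion therefore removes two of the three logs.

If that answer proved wrong despite sound-looking controls, the first suspect would be incomplete depletion. Neither the isotype nor the buffer arms reveal whether vaccine-primed cells survive in lymphoid tissue and expand after challenge. For the true share to approach 100%, those survivors would have to supply the whole remaining tenfold reduction. However, YTS169 is an efficient depleting antibody, and three consecutive 200 µg doses followed by another just after challenge should clear most CD8+ cells from spleen and nodes as well as blood. Subcutaneous inactivated vaccine also establishes few of the lung-resident cells that best resist depletion. Any error should be modest and towards underestimation. Staining spleen and lung with a non-competing antibody would document this.

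A second possibility is that anti-CD8 removes CD8α+ dendritic cells and weakens other vaccine responses, inflating the share. To matter, this would have to eliminate considerable antibody or CD4-mediated protection. Treatment begins three weeks after priming and a day after the boost, and those responses can use other antigen-presenting cells, so a large effect is unlikely. The matching buffer arms also show that the antibody does not itself shift titres in unvaccinated mice.

The share to report is about two-thirds, or 67%, of the log reduction: two of three logs at day 34 are CD8-dependent. This is a fraction on the log scale, rather than a fraction of virus cleared. The remaining log is best described as protection persisting after CD8 depletion, without assigning it a mechanism.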